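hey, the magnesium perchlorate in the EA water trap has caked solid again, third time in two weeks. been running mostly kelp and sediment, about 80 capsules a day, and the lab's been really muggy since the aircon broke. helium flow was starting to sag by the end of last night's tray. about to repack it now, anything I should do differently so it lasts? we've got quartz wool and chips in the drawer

Yes, pack it looser, with quartz chips mixed through the perchlorate so that the helium still has a path as it gets wet. Damp samples and desiccant that has picked up room moisture are probably what's shortening its life.

1. Isolate the mass spec and let the pressure down before opening the trap. Wash the tube and dry it completely.
2. Use fresh, coarse, free-flowing perchlorate. If the stock is clumpy, open another bottle, and recap it straight away.
3. Dry the chips and wool at about 105°C and cool them in a desiccator, if time allows.
4. Start with a loose wool plug at the outlet, then fill about half the tube with plain perchlorate. Fill the inlet half with roughly equal volumes of perchlorate and chips, since that's where it cakes. Finish with a centimetre of chips and another plug, tapping gently without tamping.
5. Clean the O-rings, refit, leak check and purge until the water and nitrogen backgrounds settle. Run a couple of blanks and standards before samples.

Dried kelp and salty sediment both pull in moisture, especially if the sediment was acidified. Dry them overnight at 50 to 60°C, keep the filled capsules in a desiccator, and load half trays while the aircon is out. Combustion makes water regardless, so use no more material than you need for a good nitrogen peak.

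If the flow is still low with the new trap, check the ash in the combustion tube, because sediment fills it quickly. Go back over last night's final standards too, and rerun the tail end if their values drifted or the peaks broadened.

You've been getting at most about 300 to 400 capsules per packing, so change it at around 250 until you know how the new one lasts, and keep a capped spare ready. Wear gloves and eye protection, and put the old perchlorate in oxidiser waste, away from paper, solvents and kelp dust.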